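Dear student,

Whatever you grow carries its recent circumstances into your assay. Mouse melanoma cells allowed to crowd their dish turn black and make smaller or fewer tumours when injected, although they pass a viability test. They have probably moved into a more mature, slower-growing state.

Likewise, certain bacterial mutants are misshapen while dividing but look normal after overnight culture. Feed the overnight cells to mice and you can miss most of their colonization defect, possibly because they encounter bile before changing state. In both cases, the harvest date quietly becomes a treatment. That brings me to your proposal.

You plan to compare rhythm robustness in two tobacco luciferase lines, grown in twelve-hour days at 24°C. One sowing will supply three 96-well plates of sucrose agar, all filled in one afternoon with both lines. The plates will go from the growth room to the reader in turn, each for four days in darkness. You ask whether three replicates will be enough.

They may not be replicates. They will have spent zero, four and eight days in wells, much as those cultures spent different times in dishes and flasks. Later plates could inflate your variance, and discarding their flattest traces could conceal a real difference between lines.

Arabidopsis seedlings given extra light/dark cycles in wells show more damping and more failed fits, and over the first three cycles their phase slips about an hour a day. The reason is unknown, and I only suspect it in tobacco.

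Please stagger sowing and transfer so that each plate starts recording at dusk on its loading day. Run a pilot with zero to three cycles in wells, matched for age, to check my suspicion. Then set your numbers from the variance and failure rate at the stay you will use, keeping unfitted seedlings in the robustness score with a relative amplitude error of 1.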